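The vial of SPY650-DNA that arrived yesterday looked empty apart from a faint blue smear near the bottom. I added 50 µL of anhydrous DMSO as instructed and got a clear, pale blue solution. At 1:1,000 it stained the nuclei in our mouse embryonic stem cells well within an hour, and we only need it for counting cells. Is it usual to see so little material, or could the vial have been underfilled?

Yes, that's normal, and nothing you describe suggests an underfilled vial. These probes are supplied in tiny amounts, on the order of tens of micrograms, which dry down to a thin film or smear that can be hard to see at all. A pale solution is also expected, because this type of dye sits largely in a colorless form in DMSO, so the color is a poor guide to how much is there. Good nuclear staining within an hour at the standard 1:1,000 dilution is the check that matters, and your stock has passed it.

You can go ahead with your counts. To get the most from the vial:

1. Keep the stock at −20 °C, protected from light and tightly capped.
2. Let it reach room temperature before opening, since cold DMSO picks up moisture, and spin it briefly to collect the liquid.
3. Dilute it into medium just before use. Your 50 µL makes 50 mL of staining solution, and 1:2,000 with a longer incubation may well be bright enough for counting.
4. Keep the concentration, staining time and exposure the same between samples, so that one detection threshold works throughout. There is no need to wash before imaging.

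Mouse embryonic stem cells grow in tight, domed colonies, so overlapping nuclei are the likeliest source of counting error. A short z-stack, or counting soon after plating as single cells, will help to separate them.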